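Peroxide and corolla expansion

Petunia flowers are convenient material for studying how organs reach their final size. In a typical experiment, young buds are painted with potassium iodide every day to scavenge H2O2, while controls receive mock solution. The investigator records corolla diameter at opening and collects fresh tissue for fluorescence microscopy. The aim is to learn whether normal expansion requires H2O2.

Confirming that peroxide fell does not settle this question. In mature Arabidopsis petals, days of iodide treatment also increase the superoxide signal, apparently because H2O2 normally holds superoxide in check. Reports from other laboratories are mixed, and stressed roots can respond in the opposite direction, so test petunia at your own dose and schedule.

1. Include a third group given the superoxide scavenger n-propyl gallate, starting at 5 mM.
2. Divide tissue matched for age and position between two dyes in 50 mM phosphate buffer, pH 7.4.
3. Stain for 30 minutes with 40 µM dihydroethidium for superoxide, or with 10 µM CM-H2DCFDA, followed by three washes, for H2O2.
4. Choose the dihydroethidium gain on iodide samples and the CM-H2DCFDA gain on controls. Check all groups, then keep the settings constant.
5. Subtract background and express each signal relative to mock.

Propyl gallate should dim dihydroethidium. If iodide brightens it while dimming CM-H2DCFDA, report both changes. Altered expansion could then stem from less peroxide, more superoxide or their combination.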